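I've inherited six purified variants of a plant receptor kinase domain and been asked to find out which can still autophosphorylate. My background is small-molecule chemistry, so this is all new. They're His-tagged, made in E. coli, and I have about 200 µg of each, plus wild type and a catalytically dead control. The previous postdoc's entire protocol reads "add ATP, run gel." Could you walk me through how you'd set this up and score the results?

I'd dephosphorylate the proteins, add ATP and watch the phosphorylation return. Active kinases often autophosphorylate inside E. coli, so ATP alone may change little.

Pilot everything with wild type and the dead control, keeping stocks on ice and freezing spare aliquots. Treat 10 µg with lambda phosphatase in its supplied manganese-supplemented buffer for 30 to 60 minutes at 30 °C, saving some untreated protein. Then inhibit the phosphatase with 10 mM activated sodium orthovanadate.

For each 20 µL reaction, use 2 µg kinase in 50 mM Tris pH 7.5, 10 mM MgCl2, 2 mM MnCl2 and 1 mM DTT, maintaining the vanadate. Start with 200 µM ATP at room temperature. Stop reactions at 0, 15 and 60 minutes by heating in SDS sample buffer for five minutes at 95 °C, and include one without ATP.

Run 0.5 to 1 µg per lane on 10% SDS-PAGE. Stain with Pro-Q Diamond for phosphoprotein, image the fluorescence, then use Coomassie for total protein. Divide phosphate signal by protein signal, subtract time zero, and report percent of wild type before it plateaus. Call a variant active if it exceeds the dead control in three independent runs.

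For a quick preview, stain the untreated stocks, since signal above the dead control already suggests activity. For borderline variants, radiolabelled ATP in a licensed lab is more sensitive.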